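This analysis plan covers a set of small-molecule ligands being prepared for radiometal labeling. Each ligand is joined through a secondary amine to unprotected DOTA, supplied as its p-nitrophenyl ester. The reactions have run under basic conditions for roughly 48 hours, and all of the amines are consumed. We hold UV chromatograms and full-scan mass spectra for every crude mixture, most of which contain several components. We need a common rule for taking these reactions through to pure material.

Heat each mixture that contains p-nitrophenyl adducts at 70 °C for 3 hours before chromatography. These adducts are the intended conjugate with up to three additional groups on its chelator, and warming removes those groups. Treating amine consumption as the endpoint would sacrifice the adducts' entire share of the yield.

Identify them by extracting ions for M = amine + 386.18 + 121.02n, where n runs from 0 to 3. Doubly charged ions fall 60.5 apart, and the adducts should follow the product on C18. Mixtures showing only n = 0 need no treatment.

Warm the reaction as it stands, with its base and solvent. Try an aliquot first wherever stability is uncertain, and exclude ligands that cannot survive warm base. These conditions have not been optimized, so verify by LC-MS that the product rises as the adducts vanish. Extend heating an hour at a time if necessary, unless decomposition begins.

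Then cool, evaporate and separate by C18 HPLC in water/acetonitrile with 0.1% TFA. Retain fractions of at least 95% purity that lack adducts and metal complexes.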